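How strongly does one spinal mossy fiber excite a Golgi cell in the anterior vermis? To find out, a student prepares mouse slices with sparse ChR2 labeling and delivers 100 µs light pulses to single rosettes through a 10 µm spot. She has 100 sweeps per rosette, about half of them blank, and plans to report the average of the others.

At pulse energy E, the mean current over all sweeps is M(E) = [1 − F(E)] × S(E), where F is the failure fraction and S is the mean success. Dropping blanks recovers S(E). This equals the unitary amplitude U only if each success reflects normal release.

An electrically evoked spike meets that condition. Weak light on a rosette may not, apparently because gradual depolarization lets in less calcium. We therefore write S(E) = r(E) × U. Near threshold, r can be about 0.4, with delayed, poorly timed events resembling miniatures. One energy cannot separate r from U, however many sweeps are averaged.

As energy rises, r approaches one. It follows that she should sample increasing energies at each rosette, with 80–100 sweeps apiece, and read U where S and F first flatten together. Timing should be tight there, with roughly 1–2 ms latency and 0.1–0.2 ms jitter.

The equations assume one fiber, which the small spot must ensure. Responses at that energy should disappear about one spot diameter away. Since laboratories report differing results, she should estimate r herself by dividing threshold S by plateau S.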